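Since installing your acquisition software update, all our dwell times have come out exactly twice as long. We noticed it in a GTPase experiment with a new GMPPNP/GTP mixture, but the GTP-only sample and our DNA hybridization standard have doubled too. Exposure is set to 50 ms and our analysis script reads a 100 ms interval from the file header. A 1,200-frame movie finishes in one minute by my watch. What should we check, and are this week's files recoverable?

Your files are almost certainly recoverable, because the error appears to be in the time axis. A 1,200-frame movie in 60 seconds means 50 ms per frame, so a script using 100 ms doubles every dwell. The doubled DNA standard also rules out the nucleotide mixture.

Compare headers from before and after the update, and check which field your script reads. The update may be writing the wrong interval, or that field may now describe a two-channel cycle. Confirm the true spacing from per-frame hardware timestamps or the camera's trigger output, since readout can add slightly to the exposure. If you alternate excitation, 100 ms is correct per channel, so check whether the script is applying it to every raw frame.

Keep the originals untouched and rerun the analysis with the verified interval, starting with the DNA standard, which should return to its old value. For a pure scaling error, dwell times halve and rates double. Rerunning is safer than rescaling, because any cutoffs or bleaching corrections specified in seconds may also be affected. Check files taken at other exposures separately.

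Please send support one old header, one new header and both version numbers. Meanwhile, set the interval explicitly in your script, and have it warn you whenever frame count times interval disagrees with the elapsed time.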